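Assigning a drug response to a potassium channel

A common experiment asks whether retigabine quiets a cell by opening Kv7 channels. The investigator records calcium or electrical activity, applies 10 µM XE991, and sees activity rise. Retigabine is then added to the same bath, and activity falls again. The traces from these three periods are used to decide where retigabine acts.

Interpretation begins with the completeness of block. Losing only part of a potassium current can excite a cell, so a dramatic response to XE991 does not establish that the channels are silenced. This dose suppresses most Kv7.4 current and permits little rescue. It spares about half the current of Kv7.5-containing channels, which retigabine can raise above its untreated size.

Establish the dominant subunits by quantitative PCR, with immunostaining as support. Estimate the surviving fraction from measured inhibition or, failing that, from 1/(1 + concentration/IC50). Multiply by retigabine's fold enhancement at the relevant voltage. A product near or above one predicts reversal through Kv7 itself.

Published results are not uniform, so test this prediction in the preparation at hand. Under voltage clamp, divide the current restored by retigabine by the current removed by XE991. A ratio of one means full rescue. In intact cells, rescue should bring repolarization and fade as block deepens. Another target becomes likely when the response outlasts verified, near-complete block, although rescue does not exclude additional actions.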